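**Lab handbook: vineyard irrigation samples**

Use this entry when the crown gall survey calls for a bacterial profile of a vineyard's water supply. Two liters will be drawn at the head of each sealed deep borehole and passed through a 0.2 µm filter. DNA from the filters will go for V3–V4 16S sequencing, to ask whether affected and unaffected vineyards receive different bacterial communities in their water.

1. **Confirm the sample type.** Gall tissue floods standard libraries with chloroplast reads and warrants a protected chloroplast-mismatch primer, piloted first because results vary by lab. Sealed borehole water contains next to no plant DNA, so that concern does not apply.
2. **Extract an unused filter alongside the samples.** Groundwater yields little DNA, which makes reagent contamination matter.
3. **Amplify with standard 341F/785R.** The mismatch primer would narrow bacterial coverage for no gain, so submit these libraries through the normal workflow.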